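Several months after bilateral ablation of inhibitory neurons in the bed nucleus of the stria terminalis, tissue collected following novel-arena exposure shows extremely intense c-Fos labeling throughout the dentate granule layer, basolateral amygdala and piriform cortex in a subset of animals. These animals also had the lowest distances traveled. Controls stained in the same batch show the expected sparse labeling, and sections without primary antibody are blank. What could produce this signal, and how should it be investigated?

The likeliest explanation is that those animals had seizures shortly before collection. Novelty activates only a few percent of dentate granule cells, whereas intense labeling of the whole layer, together with amygdala and piriform cortex, is characteristic of limbic seizures. The low distances could reflect behavioral arrest or postictal suppression. Even an accurate ablation of these neurons can make mice epileptic within one to two months, probably by removing feedback inhibition of the posterior basolateral amygdala. Transfer to the arena may have been the trigger.

A spontaneous seizure in the home cage a few hours earlier could look much the same. Intense fear could explain immobility and amygdala labeling, but hardly the dentate pattern. A staining artifact is unlikely given your controls, particularly if the signal is nuclear and follows anatomical boundaries.

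Start with the arena videos, including transfers, scored blind for sudden arrest, chewing, head nodding, forelimb clonus, rearing and falling. Normal video does not exclude a seizure, especially during the unrecorded wait before perfusion. Check the colony records for unexplained deaths, jumpiness or convulsions at cage changes.

Next, stain spare sections from affected, unaffected ablated and control animals. Strong dentate ΔFosB and increased mossy fiber NPY would support recurrent seizures, while ZnT3 shows mossy fiber sprouting, and NeuN and GFAP show cell loss and gliosis. Map the ablations with Vgat in situ hybridization, asking whether affected animals have larger lesions or spread into the septum, pallidum or preoptic area.

The decisive test is continuous video EEG, ideally with a hippocampal electrode, for about two weeks in ablated and control animals, including a transfer and arena exposure. Align immobile bouts with the EEG, looking for spikes and high-amplitude discharges followed by flattening. If that is unavailable, use continuous home-cage video, accepting that it misses nonconvulsive events.

Tell your veterinarian now and agree on seizure monitoring and endpoints, since these seizures can be fatal. Report the affected animals, analyzing behavior with and without them, and do not interpret their inactivity as anxiety. Those with normal c-Fos may have seized on other days. For the next cohort, use acute reversible inhibition, or pilot smaller injections and test earlier. Keep the EEG, since none of these is sure to avoid seizures.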